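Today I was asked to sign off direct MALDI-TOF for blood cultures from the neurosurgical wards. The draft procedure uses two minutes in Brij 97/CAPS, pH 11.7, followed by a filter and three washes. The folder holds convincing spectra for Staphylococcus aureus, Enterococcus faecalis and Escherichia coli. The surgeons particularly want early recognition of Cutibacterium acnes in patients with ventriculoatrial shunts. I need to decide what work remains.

Ordinarily I would let the staphylococcus and enterococcus represent all Gram-positives, but sharing a thick wall does not mean sharing buffer tolerance. C. acnes can be unidentifiable after this treatment, as Neisseria meningitidis often is. The proposed explanation is that they lyse and drain away during filtering. That rests on little evidence, and other laboratories have had mixed outcomes, so I need my own check.

First I will confirm that our C. acnes colonies match the library. Then I will grow those strains in bottles with blood and process them beside E. coli. Every other priority species gets its own bottles.

If one keeps failing, I will filter equal blood-free aliquots after buffer or saline and compare their spectra. My recovery figure will be the retained count with buffer divided by that with saline. I must count under the microscope, since plating would miss dead cells that are still identifiable.

A loss confined to buffer means changing the chemistry, because stronger extraction comes too late. For now, I will promise the surgeons C. acnes identification only from anaerobic subculture of untreated broth.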